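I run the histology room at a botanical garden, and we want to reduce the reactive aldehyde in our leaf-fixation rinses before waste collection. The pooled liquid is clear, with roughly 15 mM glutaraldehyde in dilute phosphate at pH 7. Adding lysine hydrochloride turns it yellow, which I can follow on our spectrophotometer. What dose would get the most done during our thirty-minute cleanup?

Try small portions before tipping in extra powder, since this reagent contributes salt that can hold the reaction back. Dose them at 20, 50, 100, 150 and 200 mM, maintaining neutrality. Give a second 50 mM portion 150 mM NaCl to see whether salt alone causes slowing. Rank their baseline-subtracted 437 nm readings at thirty minutes, expressed as fractions of the high doses' common next-day reading. Fast and slow mixtures can finish alike, so take the early leader. Yellowing cannot prove detoxification, so verify your choice by testing directly for aldehyde.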